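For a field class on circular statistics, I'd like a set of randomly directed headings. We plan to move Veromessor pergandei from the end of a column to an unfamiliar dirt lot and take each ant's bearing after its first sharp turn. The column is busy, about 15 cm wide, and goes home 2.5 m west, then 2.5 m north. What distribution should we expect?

Best answer: All your subjects share a route with a second stage. Animals that have learned the same sequence of directions may make the same change of course, so a turn needn't scramble their headings.

Your ants' second stage runs north, so expect a northward cluster, possibly a broad one. Students told that these are search headings would wrongly infer that ants prefer to search northwards.

In V. pergandei, that first turn can begin the next leg even on unscented, unfamiliar ground, probably through path integration. It may come only 1–2 m into your 2.5 m leg, so identify it by where the ant goes next. Have students follow each ant for five minutes, marking turns greater than 60° that persist for 20 cm. Run a separate Rayleigh test on each successive segment. Headings after the second turn are your best prospect for a uniform set, but test them before calling them search.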